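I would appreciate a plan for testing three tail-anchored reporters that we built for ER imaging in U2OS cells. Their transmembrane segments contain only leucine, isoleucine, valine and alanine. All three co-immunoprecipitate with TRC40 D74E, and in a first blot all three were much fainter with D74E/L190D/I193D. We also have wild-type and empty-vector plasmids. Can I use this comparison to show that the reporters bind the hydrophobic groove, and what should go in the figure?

Yes, the comparison suits these reporters. The aspartate mutant can mislead when a transmembrane segment carries a central histidine, as in certain golgins. Such proteins may stay bound, possibly through the new negative patch, and need an opposite-charge mutant before anyone calls them groove-independent. Your segments contain only uncharged aliphatic residues, and their binding falls as expected. Use L190D/I193D as an ordinary groove-disrupting control and proceed with the plasmids you have.

1. Express each reporter with empty vector, wild type, D74E and D74E/L190D/I193D. Empty vector shows what sticks to the beads, and wild type shows how much the ATPase defect increases trapping.

2. Prepare cytosol without detergent or crosslinker and ultracentrifuge it. This removes membranes while preserving soluble complexes that detergent could disrupt.

3. Immunoprecipitate the bait, then blot inputs and eluates for both reporter and TRC40. Keep exposures in the linear range, and check whole-cell lysate to make sure the reporter is expressed in every condition.

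4. Divide the reporter signal in each eluate by its bait signal. Then divide the triple mutant's ratio by the D74E ratio. This prevents poor recovery of the mutant from looking like weak binding.

5. Repeat with independent transfections. A reproducible value well below one supports ordinary groove binding, and you can state that conclusion directly.

6. Check the cells by immunofluorescence. A trapped reporter should become diffuse with D74E and wash out after digitonin treatment. The groove mutations should restore its ER pattern at least partly.

Show the blots, the normalized ratios and the images in your figure. These address how the reporters bind. If you also want to say that they need the pathway, deplete TRC40 and WRB together and measure reporter levels, because a protein can bind the groove and still reach the ER by a backup route.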